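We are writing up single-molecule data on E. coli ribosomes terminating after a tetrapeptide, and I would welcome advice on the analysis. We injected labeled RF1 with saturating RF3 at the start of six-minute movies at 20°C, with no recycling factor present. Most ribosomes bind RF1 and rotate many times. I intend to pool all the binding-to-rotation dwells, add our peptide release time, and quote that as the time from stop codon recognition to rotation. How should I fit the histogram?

Each trace is built from one real termination followed by many returns of RF1 to a peptide-free ribosome. Only the first event includes the slow activation that seems to gate rotation. Pooling buries it among fast repeats, and adding roughly 0.5 s for release can still leave you tenfold short.

Make two histograms, one of each ribosome's first dwell and one of all the rest. Quote the first-dwell mean, with nothing added. Expect something near 30 s despite saturating RF3. That mean equals 1/ka + 1/k3, where ka is the activation rate and k3 is the RF3-bound rotation rate, about 3 per second. Obtain k3 independently by timing rotation from productive binding of labeled RF3.

Check that your dyes last around 300 s, or long dwells will be undercounted. Both groups should show similar RF1 departure rates after rotation. State the measured sample temperature too, since activation takes under a second at 30°C.

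The mechanism is unknown, so seek support from bulk turnover with excess complexes and saturating RF3. Active RF1 divided by the initial release rate should approximate your mean.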